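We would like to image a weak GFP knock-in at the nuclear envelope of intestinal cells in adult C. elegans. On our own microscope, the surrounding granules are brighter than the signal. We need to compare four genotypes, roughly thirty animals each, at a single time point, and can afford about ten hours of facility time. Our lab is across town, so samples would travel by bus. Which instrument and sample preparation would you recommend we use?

I'd use a point-scanning confocal with a sensitive spectral detector (GaAsP or HyD) and, if your protein is membrane-anchored, heat-fix the animals. Brief heating nearly eliminates granule fluorescence at 488 nm while generally sparing such reporters. Image soluble, peripheral or nuclear interior proteins live, as they dim or lose their pattern.

Pick L4s the day before, about fifty per genotype, plus untagged N2. Rinse the adults in S medium without levamisole, which can elongate nuclei during fixation. Add about 1 ml of 95°C water, cool promptly and return to S medium. On your own microscope, find the shortest exposure that clears the granules (try a few seconds to a minute), and check rim brightness and pattern against live siblings of each genotype. Store at 4°C with azide, and mount on grooved 10% agar pads.

For live imaging, carry seeded, sealed plates in an insulated box near 20°C. Mount ten to fifteen at a time on 3% agarose pads in 5 to 10 mM levamisole under a #1.5 coverslip, and finish each slide within about thirty minutes. Avoid azide here, since dying intestines become more autofluorescent.

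I'd start with these settings:

- Use a 40x water or 60x silicone or water objective, a pinhole of 1 to 1.5 Airy units, and pixels around 150 nm.
- Excite at 488 nm and collect about 500 to 530 nm for GFP, plus 560 to 620 nm simultaneously to identify granules.
- Take five to seven slices, 1 µm apart, through the same anterior nuclei on the side nearest the coverslip, with two to four line averages.

Spend two hours on a pilot with N2 and your dimmest genotype, then book two four-hour sessions. That leaves four minutes per animal, so have a colleague mount while you image. Include all four genotypes in each session, coded and with identical preparation and settings. Measure the rim in single planes, subtracting local background and excluding stretches that touch granules.

If the pilot disappoints, the alternatives are these:

- Full spectral unmixing helps when granules overlap the rim, using N2 as the autofluorescence reference.
- Lifetime imaging separates GFP from the shorter-lived autofluorescence well, but is slower.
- A spinning disk with a narrow GFP filter is better if the rim is clear and speed or bleaching is the limitation.
- A glo-1 mutant background largely removes the granules, but requires crosses and alters intestinal physiology.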